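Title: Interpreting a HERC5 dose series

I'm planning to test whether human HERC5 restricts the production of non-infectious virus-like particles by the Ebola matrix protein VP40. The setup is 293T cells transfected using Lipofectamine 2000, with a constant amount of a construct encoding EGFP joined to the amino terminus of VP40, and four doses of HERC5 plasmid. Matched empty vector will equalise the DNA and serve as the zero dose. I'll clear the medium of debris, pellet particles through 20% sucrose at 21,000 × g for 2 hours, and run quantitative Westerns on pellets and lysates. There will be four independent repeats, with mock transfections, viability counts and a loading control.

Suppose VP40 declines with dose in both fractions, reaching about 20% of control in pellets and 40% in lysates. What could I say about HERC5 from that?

The lysate signal falls too, so only part of the pellet loss reflects release. Cellular VP40 drops 2.5-fold and pelleted VP40 fivefold, making the pellet-to-lysate ratio about half that of the control.

Could EGFP be responsible? Amino-terminal fusions still assemble and bud, every dose uses the same construct, and HERC5 has no known preference for EGFP, so a tag-specific effect is unlikely.

With viability and loading steady, you can say that HERC5 expression dose-dependently reduces EGFP-VP40 particle output, by about 80% at the top dose. Much of that accompanies lower cellular VP40, with an apparent further twofold reduction in release efficiency. These blots leave open why cellular VP40 falls.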